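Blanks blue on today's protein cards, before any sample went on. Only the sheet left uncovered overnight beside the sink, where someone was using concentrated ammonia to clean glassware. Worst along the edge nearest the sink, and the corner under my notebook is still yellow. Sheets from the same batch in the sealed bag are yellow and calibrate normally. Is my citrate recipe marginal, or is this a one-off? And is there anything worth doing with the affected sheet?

It's a one-off, and I'd leave the recipe alone. Ammonia vapour neutralised the citrate and raised the pH enough to turn the dye blue without protein. The gradient from the sink, the protected corner and the normal bagged sheets all fit. A night beside concentrated ammonia can overwhelm even a well-buffered card.

Don't use that sheet for measurements, including the yellow corner, which may have lost buffering capacity without changing colour. Airing or acidifying it might bring back the yellow, but you couldn't trust it to match the batch. Mark it and keep it for spotting practice, or photograph it as a troubleshooting example and bin it.

For today's run:

1. Use the bagged sheets with your usual blank and standards, opening them away from the sink.
2. Leave an offcut from a good sheet on the bench for half an hour while you set up. If it turns green or blue, there's still ammonia around, so work elsewhere.
3. Reseal spare sheets with desiccant, away from light, and ask for the ammonia cleaning to move to a fume hood.

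I'd only revisit the citrate if sealed sheets start drifting blue, or if protein-free samples at your usual sample pH give coloured blanks.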